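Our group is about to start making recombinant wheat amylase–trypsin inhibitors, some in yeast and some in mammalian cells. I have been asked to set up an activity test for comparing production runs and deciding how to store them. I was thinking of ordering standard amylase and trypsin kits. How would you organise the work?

Establish that each fresh protein has measurable activity first. Pichia SuperMan5 versions of 0.19, CM1 and CM3 inhibit neither commercial enzyme, and the same is true of 293T-derived CM3, so your kits could score good and spoiled samples identically.

Titrate each beside native wheat inhibitor, with buffer and mock-purification controls. Keep the kit if your protein inhibits and those controls don't. If only the native preparation inhibits, check folding by circular dichroism. For helical 293T-derived CM3, try α-glucosidase, which it does inhibit. Adopt an assay once it shows a dose response that weakens after deliberate damage.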